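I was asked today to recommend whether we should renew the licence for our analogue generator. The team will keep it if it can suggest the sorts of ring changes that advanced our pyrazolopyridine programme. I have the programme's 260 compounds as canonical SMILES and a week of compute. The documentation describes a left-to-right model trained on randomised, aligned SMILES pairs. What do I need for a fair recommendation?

Aligned pairs commonly start alike, so this model probably conserves whatever I put first. With our export, that will often be a substituent, and I could reject a useful tool for mangling cores. I'll shuffle atom orders and choose, per compound, a string that begins with the pyrazolopyridine and finishes it earliest. If the software allows, I'll also force that opening, keeping the variable positions free, though reordering should matter more. This idea is lightly tested, so I'll compare core retention and known scaffold recovery with canonical inputs before advising on renewal.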